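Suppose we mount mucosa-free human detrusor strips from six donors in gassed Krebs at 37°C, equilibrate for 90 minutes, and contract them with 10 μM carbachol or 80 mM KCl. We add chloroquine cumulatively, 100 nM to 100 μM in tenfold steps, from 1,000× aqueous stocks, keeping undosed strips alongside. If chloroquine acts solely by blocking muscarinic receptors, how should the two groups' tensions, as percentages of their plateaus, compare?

We would expect the carbachol strips to relax as chloroquine reaches blocking concentrations, while the KCl strips hold their tension. Carbachol needs muscarinic receptors, chiefly M3, to sustain its contraction. High potassium depolarises the muscle directly and opens voltage-gated calcium channels, largely bypassing those receptors.

We might wonder whether the water carrying each dose could lower tension by diluting the salts and stimulant, since our undosed strips receive none. However, we make only four additions, reaching 100 nM, 1 μM, 10 μM and 100 μM, and each is about a thousandth of the bath volume. Together they add roughly 0.4%, taking carbachol from 10 to about 9.96 μM and KCl from 80 to about 79.7 mM. Calcium and osmolarity fall by the same tiny fraction. That is far too little to produce appreciable relaxation, and any disturbance from pipetting would be brief and shared by both groups.

The expectation therefore holds. As a percentage of plateau, tension in the carbachol group should fall progressively below that of its undosed partners, by an amount that depends on how well chloroquine competes with 10 μM carbachol. Tension in the KCl group should stay near 100%, apart from whatever fade its undosed partners also show.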